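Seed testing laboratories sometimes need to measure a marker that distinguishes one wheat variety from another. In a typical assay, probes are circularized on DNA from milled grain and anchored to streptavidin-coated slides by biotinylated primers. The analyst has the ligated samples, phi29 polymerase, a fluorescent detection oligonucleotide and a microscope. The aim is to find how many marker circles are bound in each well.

The conventional procedure is to amplify in plain polymerase buffer and equate spots with circles, but on this surface the two do not correspond reliably. Each product sprawls into a dim patch with several peaks, which may be overlooked or divided into several objects.

The remedy is to have 15% PEG 4000 present while the DNA grows. A 50 µl reaction takes 15 µl of a 50% stock and contains 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. After two hours at 37 °C in a sealed, humid chamber, wash, stain and photograph at least three fields. Nearly every bound circle should now appear as a single bright dot, a result that compaction oligonucleotides do not approach. PEG may let the strand coil by keeping it off the surface, though this is unproven.

Scale the mean field count by the ratio of well area to field area. Converting this total to marker copies in the grain requires separate calibration of ligation and capture. The best concentration is known for only one slide type, so compare 0, 10, 15 and 20% on unfamiliar slides.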